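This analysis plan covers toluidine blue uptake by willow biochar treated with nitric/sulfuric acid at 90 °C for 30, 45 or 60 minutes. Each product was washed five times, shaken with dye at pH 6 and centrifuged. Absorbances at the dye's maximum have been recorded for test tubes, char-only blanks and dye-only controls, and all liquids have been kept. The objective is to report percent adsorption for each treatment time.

These readings arise from residual dye plus anything the char releases. Harshly oxidized char can leach fragments that apparently bind dye and red-shift it about 35 nm, mimicking uptake despite blanking. We will therefore scan all retained liquids first. Only where blank-corrected peak position and shape match the control within replicate scatter, and dye added to leachate responds normally, will we calculate 100 × (C0 − Cf)/C0 from control and residual concentrations. Otherwise, we will report the leaching and spectral change, leaving that product unquantified and unranked until another method is validated.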